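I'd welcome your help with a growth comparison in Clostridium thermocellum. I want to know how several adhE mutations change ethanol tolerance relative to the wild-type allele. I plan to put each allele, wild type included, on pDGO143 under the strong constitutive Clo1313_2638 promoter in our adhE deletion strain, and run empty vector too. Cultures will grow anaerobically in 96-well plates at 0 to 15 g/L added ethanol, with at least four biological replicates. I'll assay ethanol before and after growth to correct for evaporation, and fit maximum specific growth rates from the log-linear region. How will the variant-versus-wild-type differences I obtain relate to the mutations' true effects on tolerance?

AdhE uses reduced nicotinamide cofactors to convert acetyl-CoA to ethanol. Added ethanol pushes back on that reaction and disturbs redox balance, so mutations that alter activity or cofactor preference can change tolerance.

Plasmid expression could shift baseline tolerance away from that of the native strain. However, your wild-type allele shares the same plasmid, promoter and host as every variant, so a common shift drops out of the comparison. To reverse a result, expression would have to affect the alleles very differently. That is unlikely here, since AdhE is already abundant in normal cells and a strong promoter is a reasonable substitute.

Your differences should therefore reflect the mutations' real effects in this background, giving their direction and ranking within replicate error, although exact sizes need not be identical at the native locus. Plot growth rate against measured ethanol, both directly and relative to each strain's rate without added ethanol, to separate tolerance from general fitness. The empty vector will show whether a variant simply behaves like loss of AdhE.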